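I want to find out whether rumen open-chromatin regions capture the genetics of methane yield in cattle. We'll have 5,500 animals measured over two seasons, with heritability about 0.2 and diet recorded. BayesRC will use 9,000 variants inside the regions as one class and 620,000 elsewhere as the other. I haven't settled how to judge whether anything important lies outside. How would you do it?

You are asking where numerous slight influences originate, when one possible home is far roomier than the other and full of close mimics. A fit can explain the observations well while choosing mimics over sources, because it loses almost nothing by the swap.

The mimics in your data are variants in linkage disequilibrium with the rumen regions. Whatever they absorb lowers the apparent enrichment, and could persuade you that methane has a broad polygenic background that your assay failed to capture.

BayesRC can produce that appearance with nothing missed. Given 4,000 simulated causal variants, all annotated, it may fit a few hundred effects outside or as many as 3,000. Small outside effects can thus be leakage, true signal or both, and you need a reference made from your own data.

Begin by tabulating mean counts by class and component over several independent chains. Next, simulate phenotypes on your 5,500 genotypes at heritability 0.2, with the same annotation. Put all causal variants in the rumen regions, then move successively larger fractions out, and refit replicates. Report each scenario that reproduces your table. If the all-inside one does, the counts cannot establish an outside contribution or rule one out. For firmer evidence of missed loci, sum inclusion probabilities over 50 kb windows and look for well-supported large effects in weak linkage disequilibrium with your regions.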